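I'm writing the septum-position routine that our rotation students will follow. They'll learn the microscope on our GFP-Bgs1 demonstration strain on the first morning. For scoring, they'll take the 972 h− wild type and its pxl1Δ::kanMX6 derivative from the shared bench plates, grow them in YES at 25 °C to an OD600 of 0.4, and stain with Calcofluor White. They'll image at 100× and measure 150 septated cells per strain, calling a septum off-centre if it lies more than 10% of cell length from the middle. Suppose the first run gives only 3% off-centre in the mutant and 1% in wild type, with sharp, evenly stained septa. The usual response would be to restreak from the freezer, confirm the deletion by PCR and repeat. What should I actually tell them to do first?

With 150 cells per strain, 3% against 1% means roughly four or five cells against one or two, so the mutant would be indistinguishable from wild type. Loss of Pxl1 should let the ring slide before the septum anchors it, so that result would need explaining.

Calcofluor marks where wall was laid down, and sharp, even septa make poor staining an unlikely way to lose the phenotype. A misplaced septum stays misplaced, so the moment of imaging should not conceal it. The threshold requires a shift of about 1.4 µm in a typical 14 µm dividing cell, which is easily resolved at 100×. Growth at 25 °C or a suppressor acquired on the plate could soften the defect, but nothing stated points specifically to either.

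However, any cell with normal cytokinesis would give this same picture, and Calcofluor says nothing about genotype. Beginners will have handled two strains expected to divide normally, the wild type and the GFP-Bgs1 demonstration strain. Picking from the wrong plate or mislabelling a tube is therefore a real risk, though not an established cause. One version of that mistake can be exposed in minutes, because neither scoring strain should contain GFP, whereas restreaking, PCR and regrowth take most of a week. The catch is that Bgs1 sits at septa and growing tips, just where Calcofluor binds, so bleed-through from a stained sample could imitate it.

The routine should tell students first to view unstained cells from the supposed mutant culture in the GFP channel, alongside the wild type and demonstration strain at the same exposure. Green tips and septa would identify a mix-up with high confidence. Dark cells would exclude only that strain, leaving a wild-type swap or suppressor possible, and should send them on to the freezer stock and PCR.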